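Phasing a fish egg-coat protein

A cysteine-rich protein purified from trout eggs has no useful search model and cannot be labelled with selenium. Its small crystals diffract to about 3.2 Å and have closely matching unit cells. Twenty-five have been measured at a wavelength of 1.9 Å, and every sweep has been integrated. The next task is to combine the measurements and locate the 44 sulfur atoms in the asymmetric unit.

Here the merging program can decide success. Sulfur's Bijvoet differences are about 1%, so errors left by routine AIMLESS scaling can hide them at any multiplicity. Before discarding or measuring more crystals, give every consistently indexed, unmerged sweep to phenix.scale_and_merge with Friedel mates separate. It scales locally in reciprocal space and weights data sets to preserve anomalous differences. Aim for a multiplicity in the hundreds and overall I/σ well above 100. Evidence for this advice is limited, so compare the half-set anomalous correlations of alternative merges yourself.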